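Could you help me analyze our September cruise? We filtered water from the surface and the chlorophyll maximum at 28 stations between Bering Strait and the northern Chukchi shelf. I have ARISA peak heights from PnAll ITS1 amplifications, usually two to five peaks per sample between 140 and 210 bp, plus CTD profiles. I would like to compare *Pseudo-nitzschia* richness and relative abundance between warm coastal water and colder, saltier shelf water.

First establish which peaks are *Pseudo-nitzschia*. Your primers also amplify *Fragilariopsis oceanica*, which favors cold, salty water. Counting everything could give your shelf samples a false extra species while shrinking every real species' share.

1. Correct sizes against sequenced products, keeping 1 bp bins.
2. Accept 142 (*P. pungens*), 147 (*P. obtusa*), 150 and 151 (*P. seriata*, although *P. australis* shares 150), 168 (*P. delicatissima*), 178 (*P. arctica*) and 180 (*P. granii*).
3. Set aside 190 as *F. oceanica*. Leave other sizes unassigned, since they may represent other genera. Report both categories separately as percentages of total height.
4. Count accepted species for richness, taking *P. seriata* once. Give a ceiling that includes unassigned peaks.
5. Calculate each share as species height divided by summed accepted heights. A sample with no accepted peaks has zero richness and undefined shares.

Then rerun the water-mass comparison with unassigned heights added to the denominator. Sequence your common peaks and any that shift the conclusion. Present the shares as amplified ITS1 copies, because their agreement with cell counts is untested.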